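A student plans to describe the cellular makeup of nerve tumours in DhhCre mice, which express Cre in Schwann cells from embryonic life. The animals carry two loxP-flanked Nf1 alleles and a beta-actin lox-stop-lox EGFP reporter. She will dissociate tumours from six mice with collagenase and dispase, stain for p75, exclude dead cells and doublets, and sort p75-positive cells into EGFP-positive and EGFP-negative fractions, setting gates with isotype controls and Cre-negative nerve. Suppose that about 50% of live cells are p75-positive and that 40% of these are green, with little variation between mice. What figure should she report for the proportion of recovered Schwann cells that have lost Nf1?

The arithmetic tempts me to say 40% of p75-positive cells, or 20% of all live cells. But that requires green fluorescence to track deletion of both Nf1 alleles, and Cre acts on the reporter and each allele separately.

I'll compare the timescales. Recombination generally takes hours to days once Cre is adequately expressed, whereas these tumours develop over months, following Cre expression that begins in the embryo. I would expect accessible loci to be extensively recombined in that lineage, so most green cells have probably lost Nf1. The surprise is that 60% of the presumed Schwann cells are dark. They could have escaped Cre, but they could also carry a reporter that recombines poorly or is weakly expressed or silenced, as happens with beta-actin-driven transgenes. Tumour growth selects for Nf1 loss without requiring EGFP, so dark mutants would expand too.

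How much would that matter? The mutant percentage is roughly 40 plus 60 times the mutant fraction among dark cells. If just a quarter of them are mutant, the answer becomes 55%, and if three quarters are, it becomes 85%. Both are plausible. Cre-negative nerve establishes background fluorescence but cannot measure reporter sensitivity, and consistency between mice would also occur with a consistently incomplete reporter.

I also wonder about the denominator, since p75 misses myelinating Schwann cells and can label some other stromal cells. That could explain some dark cells, and SOX10 staining of the sorted fractions would show how many.

She should report that 40% of recovered p75-positive cells are EGFP-positive. As an estimate of Nf1 loss, this is an approximate lower bound and probably an undercount, and the true figure needs a test. She should quantify deleted and intact floxed Nf1 alleles in both fractions, for example by digital PCR, adding single-cell genotyping if intermediate results leave monoallelic and biallelic loss unresolved.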